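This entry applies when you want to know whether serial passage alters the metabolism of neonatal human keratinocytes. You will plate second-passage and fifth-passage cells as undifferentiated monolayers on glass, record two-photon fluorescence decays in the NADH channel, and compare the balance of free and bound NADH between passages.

1. Scan the same cells at 725, 750, 780 and 810 nm with matching power, pulse width and counts. Wavelength alone adds about half to mean lifetime over this span, even with good fits.
2. Rescan at 725 nm to expose photodamage.
3. Repeat with fibroblasts in identical buffer, because a keratinocyte-only increase flags interference.
4. Compare passages at one wavelength within 720–750 nm, before any increase, to limit the suspected keratin signal.
5. Record ratios as apparent, since improved accuracy in cells is unverified, and confirm passage differences by respirometry.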